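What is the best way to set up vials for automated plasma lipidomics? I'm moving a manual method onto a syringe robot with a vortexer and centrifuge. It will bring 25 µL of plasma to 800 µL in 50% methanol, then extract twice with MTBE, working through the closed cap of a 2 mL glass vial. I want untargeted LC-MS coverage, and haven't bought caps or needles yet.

Automation adds something that your manual method probably lacked, which is mixing under a lid that has already been run through. In that situation, every material in the lid's thickness becomes a wetted part, since liquid follows the cracks past any resistant surface.

With the popular PTFE/silicone septum, the PTFE splits under repeated punctures and MTBE extracts the silicone. You would get a ladder of intense polysiloxane ions that can dampen lipid signals and use up fragmentation scans, eroding the coverage that you want.

Buy single-layer PTFE discs. Expect them to bring those ions down more than a hundredfold, whereas PTFE on red rubber manages roughly tenfold. Buy a conical side-port needle (point style 5) to go with them, as a blunt needle occasionally cores a disc, leaving debris or blocking the syringe. The discs won't close up behind the needle, but they do the job if you add labeled standards before extraction, hold vials around 4°C and avoid delays. When the parts arrive, send blanks through the complete program and check that the ladder, spaced 74.019 Da apart, is faint.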